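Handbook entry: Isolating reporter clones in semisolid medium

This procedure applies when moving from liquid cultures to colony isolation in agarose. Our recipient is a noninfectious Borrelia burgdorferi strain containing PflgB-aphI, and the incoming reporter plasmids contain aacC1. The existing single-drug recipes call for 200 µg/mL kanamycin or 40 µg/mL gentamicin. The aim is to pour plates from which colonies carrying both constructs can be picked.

1. Plan on at least 80 µg/mL gentamicin, keeping kanamycin at 200. PflgB-aphI can raise the inhibitory gentamicin concentration from roughly 20 to 80, letting recipients grow at 40.
2. Before transforming, plate the actual recipient, an unmarked strain, and an aacC1 strain across twofold gentamicin steps, because those liquid-culture estimates may not hold in agarose.
3. Choose a dose that prevents recipient colonies yet lies well below the aacC1 strain's limit, so transformants survive.
4. Incubate equally dense no-DNA plates throughout selection, since background colonies may appear late.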